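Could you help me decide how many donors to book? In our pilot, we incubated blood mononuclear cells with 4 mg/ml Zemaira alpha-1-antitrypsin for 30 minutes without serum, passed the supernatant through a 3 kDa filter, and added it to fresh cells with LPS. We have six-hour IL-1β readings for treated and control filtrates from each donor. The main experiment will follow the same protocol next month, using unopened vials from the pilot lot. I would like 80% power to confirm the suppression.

Your vials come from the pilot lot, so the pilot is the right basis for planning. Effect sizes in this assay fail to transfer when a change of preparation alters how much of the protein's Cys232 thiol is free, or when they are borrowed from another stimulus, such as ATP. You are keeping the material, handling and stimulus, so an ordinary paired calculation will do.

1. For each pilot donor, subtract log IL-1β with control filtrate from log IL-1β with treated filtrate.
2. Calculate the mean, d, and standard deviation, s, of those differences.
3. For 80% power at a two-sided 5% level, take n ≈ 7.85 × (s/d)² + 2 and round up.
4. Repeat with a somewhat smaller effect and larger spread, since small pilots are imprecise, and allow for failed cell isolations.

Store and reconstitute the vials as before, retain your control filtrates, and put each donor's samples on one ELISA plate. Analyze the new donors with a paired t test on log values, and report the treated-to-control ratio with its confidence interval.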